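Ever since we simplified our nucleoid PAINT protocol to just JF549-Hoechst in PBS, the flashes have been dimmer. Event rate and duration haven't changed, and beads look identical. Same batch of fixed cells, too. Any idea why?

My best bet is the move to PBS. JF549-Hoechst needs no switching buffer, but in fixed E. coli it is brighter in Tris with cysteamine (MEA), without noticeably shorter events. Try fresh 100 mM Tris, 100 mM MEA and 10 mM NaCl, adjusted to pH 8.0 after adding the MEA. No oxygen scavenger is needed. Which ingredient helps is uncertain, so use the whole recipe.

Losing a scavenger or Trolox could also dim flashes through unresolved dark states, and losing glycerol or heavy water could reduce the signal. If you dropped a second dye, such as Nile Red, its bleed-through may have inflated the old figures. Unchanged beads argue against the microscope, but their dye is shielded from the buffer.

Image one field in PBS, Tris with MEA, the old mixture if different, then PBS again, washing three times between buffers. Keep JF549-Hoechst constant and compare photons per frame. If only the old mixture restores brightness, add its ingredients back individually, starting with the scavenger plus 1 to 2 mM Trolox if you used them. If neither does, try fresh PBS and dye, and check the illumination angle.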